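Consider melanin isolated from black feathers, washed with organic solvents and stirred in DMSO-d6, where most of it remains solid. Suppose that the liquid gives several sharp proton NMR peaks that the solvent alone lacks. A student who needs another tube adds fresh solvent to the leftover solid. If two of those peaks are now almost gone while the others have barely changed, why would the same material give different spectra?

Extract the solid a third time and compare identically acquired spectra, using an internal standard and a feather-free procedural blank. When little dissolves, a minor soluble component can dominate at first and then run out. Human neuromelanin shows such washout, on thin evidence, and feather melanin may behave similarly. Selective loss indicates separable material but leaves its identity open, since it could be foreign or a small pigment oligomer. Persistence does not prove covalent attachment either. Continue until peak ratios stabilize, and leave the vanishing peaks out of the proposed structure.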